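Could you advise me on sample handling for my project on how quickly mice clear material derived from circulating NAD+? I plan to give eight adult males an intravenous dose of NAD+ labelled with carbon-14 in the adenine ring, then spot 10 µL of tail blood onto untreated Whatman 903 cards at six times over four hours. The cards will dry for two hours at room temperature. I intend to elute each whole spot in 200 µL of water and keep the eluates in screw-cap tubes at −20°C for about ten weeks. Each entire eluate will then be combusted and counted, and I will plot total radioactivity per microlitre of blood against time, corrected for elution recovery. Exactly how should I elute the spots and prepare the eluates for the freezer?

The main thing to settle is whether anything during handling could remove carbon-14 from your sample.

NAD+ is easily degraded by blood enzymes, and untreated cards will not stop that promptly, which is why NAD+ assays call for rapid quenching and very cold storage. Those measures protect the intact molecule, however, and you are counting labelled carbon in any form. Cleavage to AMP, adenosine or hypoxanthine leaves the count unchanged.

Could the label escape as a gas? That would require breaking down the purine ring, which is unlikely to matter during two hours of drying or in frozen tubes. Radioactive decay is negligible over ten weeks. Haemoglobin colour is eliminated by combustion, and precipitation or uneven spreading on the card does no harm when you use the whole spot and the whole eluate.

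That leaves label retained in the paper. Your recovery correction covers this, provided that recovery stays similar as the label passes into metabolites and blood cells.

Plain water is therefore fine. Cut out each entire spot with a small margin, halve it, and submerge it in 200 µL of water in a screw-cap tube. Shake for about 30 minutes at room temperature, spin briefly, and transfer all the recoverable liquid to the storage tube, pressing the paper with the pipette tip. Cap tightly and freeze upright at −20°C. You need no acid, inhibitors, heating or filtration. After thawing, transfer everything, including any precipitate and a small tube rinse, to the combustion cup.

As a single precaution, determine recovery by also combusting the spent paper from a few early and late samples, since a fresh NAD+ spike may elute differently from metabolized label. I am very confident that the counts will survive storage and give you a sound curve of total adenine-derived label in blood.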